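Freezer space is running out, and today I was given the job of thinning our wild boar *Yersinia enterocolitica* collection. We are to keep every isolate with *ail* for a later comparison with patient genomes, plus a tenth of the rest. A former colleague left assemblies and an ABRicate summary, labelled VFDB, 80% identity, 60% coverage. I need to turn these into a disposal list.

I should discard nothing until the search has been tested on a known *Y. enterocolitica* carrier and annotation backs up the negatives. That screen can overlook every *ail* carrier in this species, so I could autoclave the very isolates we want. It can still pick up other virulence genes and *Y. pseudotuberculosis ail*, so a well-filled summary is no comfort.

I will rerun the original command on an established biotype 4 carrier. A blank there makes the inherited negatives unusable. I will also look at the reference's species, since divergence is the presumed cause. The evidence is narrow, and our database version might behave differently.

Then I will run Bakta on everything and align the candidates to this species' own *ail*, with boundaries set from known carriers and non-carriers to keep OmpX out. Any negative with *ystA*, virulence plasmid genes or a sequence type associated with biotypes 2–5 stays frozen pending review.

The disposal list will use confirmed calls, with the methods, database version, thresholds and control results attached.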